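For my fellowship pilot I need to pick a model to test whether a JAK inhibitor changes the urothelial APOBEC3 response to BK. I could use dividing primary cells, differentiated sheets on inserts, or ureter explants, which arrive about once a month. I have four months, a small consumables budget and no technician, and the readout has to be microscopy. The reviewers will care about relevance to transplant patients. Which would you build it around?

I'd build it around differentiated sheets on inserts. They model the quiescent urothelium BK meets in patients and give one person enough replicates. Dividing cells are cheaper for working up antibodies, but proliferation confounds APOBEC3B. Explants are closest to patients, but four deliveries leave little room for failure.

1. Spend month one differentiating cells, validating APOBEC3 staining and finding a dose that blocks interferon-induced phospho-STAT1 (try 0.1 to 1 micromolar for ruxolitinib). Include an APOBEC3A-specific antibody, as APOBEC3B probably won't respond to the inhibitor.
2. Over months two and three, run three donors in duplicate, mock or BK, with inhibitor or vehicle, fixing around day 21. APOBEC3 accompanies late, cytopathic infection, so earlier there may be no response to inhibit. Donors vary, so check a spare infected insert first.
3. Keep month four for analysis and finishing one confirmatory three-week explant experiment for the reviewers.

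Co-stain for large T and score infected cells and neighbours separately, since most APOBEC3-positive cells are T-negative and the inhibitor may increase infection. Halving fixed membranes stretches the budget.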